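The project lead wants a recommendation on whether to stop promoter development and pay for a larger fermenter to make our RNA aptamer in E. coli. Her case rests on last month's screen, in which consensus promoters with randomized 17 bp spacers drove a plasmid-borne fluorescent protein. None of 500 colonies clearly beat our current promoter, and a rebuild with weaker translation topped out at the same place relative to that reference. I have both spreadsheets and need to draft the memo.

I will recommend holding the decision until we know whether stronger promoters could have survived that screen. Libraries so near the optimum can shed most of their members during cloning. Weakening translation leaves transcription running, so hitting the same ceiling twice does not establish a true maximum.

The memo will request replicate assemblies of three pools: the original, a short-spacer version with low activity, and the random segment without promoter boxes. DNA input and competent cells must be identical. We will express the original's colony count as a fraction of each control's, then read several dozen sequences per pool for motifs enriched only in the original. Such motifs may be brakes that kept their hosts alive.

If counts and sequences agree, the screen is fair evidence that better spacers are rare. If they diverge beyond normal variation, it shows only what that reporter plasmid let us recover. We could then try repression until measurement, a single copy, or another reporter. These fixes are unproven, so I would trust one only once yield and composition approached the controls.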